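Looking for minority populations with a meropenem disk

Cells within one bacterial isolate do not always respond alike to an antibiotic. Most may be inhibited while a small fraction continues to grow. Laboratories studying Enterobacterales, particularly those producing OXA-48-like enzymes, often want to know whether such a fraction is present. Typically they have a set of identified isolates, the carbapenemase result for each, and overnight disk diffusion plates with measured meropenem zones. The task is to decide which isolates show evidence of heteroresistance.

An overnight plate can give a positive answer, but it cannot give a negative one. Survivors may be invisible at 20 hours and form colonies by 40, even within a large zone. The screen therefore requires two readings.

Prepare a lawn on Mueller–Hinton agar and apply a 10 µg meropenem disk. Where possible, add a disk holding 10 µg meropenem with 5 µg avibactam. Plate a susceptible control too, and incubate everything at 37 °C. At 18–20 hours, measure the zones, count the colonies within them and take photographs. Only these diameters may be used for susceptibility categories.

Next, return the same plates to the incubator until 40 hours have elapsed in total. Compare each with its photograph, since new colonies may be sparse. A control zone that remains clear argues against drug decay as the sole explanation. If it has not remained clear, repeat the run. Colonies around meropenem but not around the combination suggest reliance on an avibactam-sensitive enzyme. Judge this by colonies, as the diameter may barely change. The comparison does not apply to metallo-beta-lactamases, which avibactam does not inhibit.

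An isolate is positive if discrete colonies of the same species appear at either reading, and screen-negative if its zone is clear at 40 hours. A clear zone seen only overnight is undetermined, and an isolate with no zone is resistant. Report the incubation time and when colonies appeared. Give carbapenemase status separately, since producers can stay clear and nonproducers can form colonies.

The supporting evidence is thin, and the best duration is unknown. Local enzymatic destruction of meropenem may contribute to late growth, while cells rarer than about one in 100,000 may escape detection. A clear zone thus neither excludes heteroresistance nor predicts successful treatment. For confirmation, compare the minimum inhibitory concentrations of colonies and parent, and perform population analysis profiling promptly, before resistance can fade on drug-free medium.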